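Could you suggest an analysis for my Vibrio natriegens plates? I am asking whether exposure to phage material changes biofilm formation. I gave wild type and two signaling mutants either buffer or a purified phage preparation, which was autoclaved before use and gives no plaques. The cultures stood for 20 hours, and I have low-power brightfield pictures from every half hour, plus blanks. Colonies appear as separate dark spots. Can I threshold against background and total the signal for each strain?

Yes, you can. Counting everything dark becomes misleading when extensive phage lysis drives matrix-deficient cells into large aggregates, which inflate mutant scores and have to be excluded using a phage-treated matrix-null control. Your preparation was autoclaved and cannot infect, so that lysis will not occur.

Invert the pictures, correct the background, and choose one threshold that leaves blanks empty while keeping small colonies. Sum the inverted intensity within the mask, retaining large colonies too. Then compare each strain's treated and buffer wells across biological replicates.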